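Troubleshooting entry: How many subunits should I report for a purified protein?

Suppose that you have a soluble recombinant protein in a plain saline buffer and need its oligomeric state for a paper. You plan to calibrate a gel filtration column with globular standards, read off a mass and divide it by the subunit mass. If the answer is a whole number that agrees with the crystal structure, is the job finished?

No, because both can agree on the wrong number. Unreduced E. coli DE3 FabG elutes like its crystallographic tetramer but is mostly hexamer, so the column reads about a third low. That hexamer depends on an intersubunit disulfide requiring the strain-specific Cys167. Such links are uncommon in small E. coli cytoplasmic proteins, but columns also mislead without them, as with SodA.

Start by looking for cysteines in the exact sequence you expressed. Run 10 µg on SDS-PAGE with and without β-mercaptoethanol.

The decisive step is to weigh the individual species. Use native mass spectrometry at several concentrations across 0.15–40 µM and mass photometry near 100 nM, remembering that photometry misses species below about 40 kDa. Divide each mass by the subunit mass. If reduction removed a higher gel band, take these measurements with and without DTT. To catch shifting assemblies, measure one minute, 30 minutes and overnight after dilution.

Report each species with its variant, redox state, buffer and concentration. Where the column disagrees, go with the direct masses.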